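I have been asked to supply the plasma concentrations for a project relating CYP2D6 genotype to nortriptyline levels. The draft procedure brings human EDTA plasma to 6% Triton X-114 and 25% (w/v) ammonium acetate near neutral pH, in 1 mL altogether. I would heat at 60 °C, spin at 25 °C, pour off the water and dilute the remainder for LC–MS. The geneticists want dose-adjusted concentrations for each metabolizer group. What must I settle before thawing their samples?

The salt level comes first. At 25%, the surfactant-rich phase can end up sandwiched between two aqueous layers, and pouring removes only the top one. I expect about 100 µL of extract, so just 20 µL trapped beneath it adds a fifth to its apparent volume. I don't want diluted extracts when the fastest metabolizers will already have low levels.

With 10% salt I get two layers, surfactant underneath. At neutral pH, 20% would recover only about a tenth more of a typical antidepressant, whereas staying at 10% and moving to pH 10 gains roughly a third.

If the project needs high salt, I will count layers in spiked plasma first. Drawing off any bottom aqueous layer by microsyringe after decanting may help. I would compare retained volume, recovery and matrix effect with and without that withdrawal, beside a 10% tube.

Nothing in this request demands high salt, though. I will combine 250 µL plasma, 50 µL internal standard, 300 µL of 20% Triton X-114, 400 µL of 25% ammonia and 100 mg ammonium acetate, then heat, spin and decant.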